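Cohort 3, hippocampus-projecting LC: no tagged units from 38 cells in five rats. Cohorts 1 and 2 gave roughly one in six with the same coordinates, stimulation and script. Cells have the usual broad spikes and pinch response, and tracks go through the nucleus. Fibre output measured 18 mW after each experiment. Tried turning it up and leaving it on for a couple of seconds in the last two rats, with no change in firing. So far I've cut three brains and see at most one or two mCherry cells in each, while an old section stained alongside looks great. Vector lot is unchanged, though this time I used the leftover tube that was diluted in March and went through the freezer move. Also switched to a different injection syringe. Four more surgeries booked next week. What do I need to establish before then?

You need to establish whether the tube lost activity or the syringe failed to deliver. The tube is my bet, since dilute vector stores poorly and may have thawed in the move. Near-absent mCherry beside a good staining control points to failed transduction, so leave the recording setup alone.

Today, test the syringe by expelling your usual volume of dye into oil at the surgical rate. Measure the drop and look for leaks, air or delayed flow. Check that the pump is set for the new barrel diameter and that the needle opening reaches the same depth.

Then section the hippocampi and process the remaining two brains. Misplaced tracks, especially into the ventricle, implicate targeting. Correct tracks and a sound syringe leave the vector as the likely cause, although reflux remains possible. A qPCR titre won't clear the tube, because inactive particles still contain genomes.

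For next week, use an untouched stock aliquot diluted on the day, return to the old syringe if possible, and wait five to ten minutes before withdrawing. Find out whether that stock also went through the move. If it stayed safely frozen, go ahead. If its history is doubtful, get fresh vector or inject one rat and postpone the other three until you've seen LC labelling at your usual survival time.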